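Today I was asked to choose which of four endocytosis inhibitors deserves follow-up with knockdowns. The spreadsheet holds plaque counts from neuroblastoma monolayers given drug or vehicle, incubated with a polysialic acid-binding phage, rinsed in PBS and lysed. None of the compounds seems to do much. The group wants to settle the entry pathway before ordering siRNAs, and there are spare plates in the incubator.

I can't pick a pathway until I know these counts represent entry. A drug could block uptake completely and barely change the titer if most of the phage is sitting on the membrane.

So I need a repeat with that pool removed. Acid risks incomplete stripping and injured cells, while proteases would leave some particles infectious. Competing them off makes more sense. I'll rinse twice in medium, give three fresh five-minute soaks in medium with 1 mg/mL polysialic acid at 37 °C, and wash five times in PBS before harvesting and washing the cells. Each drug and the vehicle get their own unlysed partner, handled identically. I'll calculate lysed minus unlysed, then divide by the vehicle's difference. Wherever the unlysed value is a sizable part of the total, I'll redo it with extra soaks.

The method hasn't been tested widely, so I also want wells loaded at 4 °C to come out at background. Since drugs could alter phage survival inside cells, I'll confirm any hit with fluorescent phage before we order.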